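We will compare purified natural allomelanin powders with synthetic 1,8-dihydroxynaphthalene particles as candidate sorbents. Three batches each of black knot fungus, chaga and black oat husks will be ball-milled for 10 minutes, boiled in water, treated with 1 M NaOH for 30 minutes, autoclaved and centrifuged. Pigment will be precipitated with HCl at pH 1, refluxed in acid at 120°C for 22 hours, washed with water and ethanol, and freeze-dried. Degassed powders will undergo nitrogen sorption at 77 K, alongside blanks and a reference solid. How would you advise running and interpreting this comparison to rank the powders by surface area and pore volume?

Nitrogen sorption measures the surface and pore space that gas can reach in a dry powder. Uptake at very low relative pressure reflects micropores, while later uptake reflects mesopores, outer surfaces and gaps between particles. The result belongs to the powder as prepared.

Alkali and prolonged acid reflux remove protein and polysaccharide, so they could open pores that the native pigment never had. That would matter for a claim about melanin inside the fungus or husk. Here, however, the purified powder is the candidate sorbent, and pores formed during isolation are part of the product. All three natural sources also receive the same treatment. The comparison is sound for its purpose.

Degas every powder, including the synthetic particles, under the same mild conditions, for example at about 100°C under vacuum until outgassing levels off. Use the degassed mass in calculations, and load enough to provide roughly 10 m² or more of surface per tube. Record adsorption and desorption with generous equilibration times, since nitrogen enters narrow pores slowly at 77 K. Confirm that the blanks are small and that the reference solid gives its expected value.

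Calculate BET area over a pressure range chosen by the Rouquerol consistency criteria, calling it an apparent area for microporous samples. Take total pore volume at one common relative pressure, such as 0.95, and estimate micropore volume with the same model throughout.

Treat each batch as one replicate, ideally with three synthetic batches too, and show the individual values with their mean and spread. Rank area in m²/g and pore volume in cm³/g separately, because the orders may differ, and treat gaps comparable to batch scatter as unresolved. This gives a valid ranking of the powders as prepared, from which to choose candidates for uptake tests with your target compound.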